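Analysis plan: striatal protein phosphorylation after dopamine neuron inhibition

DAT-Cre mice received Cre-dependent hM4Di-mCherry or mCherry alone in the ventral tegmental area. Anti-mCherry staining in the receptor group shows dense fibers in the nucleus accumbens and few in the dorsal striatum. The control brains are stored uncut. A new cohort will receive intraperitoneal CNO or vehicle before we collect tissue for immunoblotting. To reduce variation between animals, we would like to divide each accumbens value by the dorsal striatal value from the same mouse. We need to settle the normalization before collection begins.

Analyze both regions as outcomes, normalizing each phosphoprotein to its own total protein, and do not use the dorsal striatum as an unaffected reference on the present evidence.

Sparse dorsal staining shows that little receptor is detectable there. A receptor fusion can leave axons of transduced neurons unseen, even after antibody amplification. Systemic CNO acts on their cell bodies, so these axons may still release less dopamine. If phosphorylation changes in both regions, the proposed ratio could shrink, erase or reverse a real accumbens effect.

We will reconsider the reference as follows.

1. We will section the mCherry-only brains and map projections from them, after confirming comparable serotype, promoter, titer, volume, coordinates and expression time. Unfused mCherry does not depend on receptor trafficking to enter axons.
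2. We will check that both groups have similar labeled cell populations, noting any spread into the substantia nigra, which supplies the dorsal striatum.
3. We will stain matched striatal sections together and image them with identical settings. Any additional territory reached by unfused mCherry will count as potentially affected. If both maps favor the accumbens, preferential targeting is supported.
4. Before accepting any dorsal site as a spared reference, we will measure dopamine release there with and without CNO, precisely enough to exclude a change that would distort the ratio. Anatomy alone identifies only the outputs that could be inhibited.
5. If we later attribute a biochemical or behavioral effect to accumbens-projecting neurons, we will first repeat the test with retrograde Cre-dependent Flp in the accumbens and Flp-dependent hM4Di in the midbrain. Their collaterals will remain exposed.

Evidence for the labeling mismatch is qualitative, so no correction factor can rescue the ratio. Until these checks are complete, we will describe the staining as receptor location and leave the range of affected projections open.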